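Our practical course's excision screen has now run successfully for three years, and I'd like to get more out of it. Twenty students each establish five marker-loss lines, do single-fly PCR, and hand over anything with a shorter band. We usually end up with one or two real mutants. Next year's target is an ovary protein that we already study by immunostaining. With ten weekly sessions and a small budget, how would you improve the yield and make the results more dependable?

I'd make your antibody the primary screen and stain every line, whatever its band. You are probably discarding good deletions that remove a primer site, while some shorter bands will be harmless. A line with a normal band can also lack protein because of a tiny or distant lesion, though how often is unknown.

First confirm that the staining disappears in a null or knockdown. Cross each line to a deficiency covering the gene, so that unrelated recessive lethals don't interfere and the balancer can't supply a normal band. Yeast the nonbalancer daughters for two days and stain about five ovary pairs per line, with the parental chromosome over the deficiency as the positive control and, if available, a negative control. A hundred small-volume stains should be affordable. Keep lines with reproducibly reduced signal. Check fertility too, and keep any line where that class is missing or has tiny ovaries.

Run PCR on siblings, since staining can miss inactive proteins. Use a spanning pair, a short amplicon on each flank and an unrelated control product, so that a missing band means something. Have a second student repeat each hit blind, then sequence the breakpoints and confirm by western if the antibody allows. If a confirmed hit has a clean site, keep it and sequence the whole locus, including introns, against the parental line. Keep two precise excisions with normal staining and fertility as controls.

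To fit ten weeks, prepare the jump-start males beforehand. Students can cross them in week one, pick excisions in week three, cross to the deficiency in week five, and stain in weeks seven and eight, leaving two for confirmation. Take one line per father to ensure independence.

For more deletions, choose the insertion nearest the transcription start. Mobilizing in a Blm (mus309) mutant background also helps, but pilot it first because fertility suffers.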